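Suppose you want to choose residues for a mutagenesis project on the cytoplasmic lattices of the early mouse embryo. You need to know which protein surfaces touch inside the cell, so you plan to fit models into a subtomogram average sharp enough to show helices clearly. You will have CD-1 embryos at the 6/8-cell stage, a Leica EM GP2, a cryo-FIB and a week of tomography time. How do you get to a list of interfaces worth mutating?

Take the embryos apart, freeze the blastomeres in 2.33% each of DMSO and ethylene glycol, and mill them automatically. Your list of interfaces depends on the map, and the map depends on having many particles with good contrast.

You might have expected to freeze the embryos whole. That takes 7.5% of each cryoprotectant and manual milling, and it gives lattice architecture at about 10 Å, which is coarse for your purpose. Single cells give you more lamellae per embryo and better contrast, and you need fewer particles to reach a given resolution.

Now, having separated the cells, please don't bring the old dose along. It is roughly three times what they need, and it may cost you contrast. Your ice check won't warn you, because the ice is vitreous either way. Is the lower dose why the images improve? It is a likely reason, but differences in imaging hardware and milling could account for much of the improvement.

Here is the bench work. Remove the zona. Give the embryos up to 2 minutes at 37°C in 0.5% trypsin with 1 mM EDTA. Stop digestion by washing in 4% BSA with 0.5 mM EDTA, and separate the cells with a 50 µm pipette. The lattices keep their structure, and the cells can still make blastocysts if you put them back together.

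Next come two baths in KSOM, 3 minutes apiece: first 1.75% of each cryoprotectant, then 2.33%. You need that second bath, as the first alone leaves vitrification incomplete. Place the cells well apart on 200-mesh gold R2/2 grids, since close neighbors are harder to vitrify. Blot for 6 seconds, and plunge within about 10 minutes of starting dissociation.

These amounts work for CD-1 blastomeres about 35 µm across on your freezer. So freeze at 2.33%, queue the automated milling, and choose your residues from the resulting map.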